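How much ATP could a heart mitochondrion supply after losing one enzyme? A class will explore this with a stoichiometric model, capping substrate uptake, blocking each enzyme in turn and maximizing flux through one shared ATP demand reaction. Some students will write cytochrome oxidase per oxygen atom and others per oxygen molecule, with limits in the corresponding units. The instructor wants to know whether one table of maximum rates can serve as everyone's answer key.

Write down the objective first: maximize the single flux v(ATP). Notation matters when an objective sums fluxes, because rescaling reweights its terms. Here there is only one.

Doubling the oxidase coefficients S halves its flux v and its limits. Since (2S)(v/2) = Sv, every metabolite balance is preserved. Each feasible state in one notation thus has a partner in the other with identical ATP demand flux, whichever enzyme is blocked. The maxima must be equal. Run the ordinary maximization and issue one answer key.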